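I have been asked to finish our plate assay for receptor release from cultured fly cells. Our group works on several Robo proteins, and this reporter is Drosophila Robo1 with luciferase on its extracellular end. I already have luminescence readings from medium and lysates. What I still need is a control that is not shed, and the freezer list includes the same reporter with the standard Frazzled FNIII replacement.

A swap's resistance to cleavage belongs to the particular receptor it was established in. With Robo3, I would need to map the cut and screen for partner binding, because in culture the same replacement permits cleavage while disrupting association with RPTP69d. My reporter is Robo1, where the design works, so I will use the freezer stock. I will transfect both reporters side by side, confirm similar expression and surface levels, subtract blanks, and compare medium / (medium + lysate), correcting for the volumes sampled. The swapped reporter will give me my baseline release.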